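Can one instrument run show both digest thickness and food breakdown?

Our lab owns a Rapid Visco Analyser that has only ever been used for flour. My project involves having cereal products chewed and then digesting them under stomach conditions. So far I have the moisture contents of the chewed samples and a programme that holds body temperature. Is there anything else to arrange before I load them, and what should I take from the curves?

Best answer: You can get both, although the breakdown information is qualitative and the cup needs modifying first. Flour disperses, whereas a chewed mouthful clings together. With only a smooth wall around it, that clump may be towed in circles while you record a signal that says little about the digest.

Stick three plastic ribs down the inside wall, a third of a turn apart. Each should be 1 mm square and 50 mm long. With the normal paddle, these baffles leave roughly 1 mm of space and break up the passing clump. Do not shave the paddle to regain room. Make sure it clears the ribs and that warm acid does not loosen them, and beware of hard particles, which could jam.

Start with 120 rpm for two hours, sampling every second. The baseline gives comparative viscosity, typically dipping for about five minutes and sometimes climbing afterwards. The spikes above it are probably fragments snagging, so record when they end.

Support for this setup is limited, so check visually that your own samples disperse.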